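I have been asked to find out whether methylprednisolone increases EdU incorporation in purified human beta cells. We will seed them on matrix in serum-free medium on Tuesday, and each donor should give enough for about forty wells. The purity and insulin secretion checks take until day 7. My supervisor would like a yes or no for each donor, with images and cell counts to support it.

Most people would wait for the quality checks and then dose whatever looks healthy. That could give me a false no. Purified adult rat beta cells without serum respond to glucocorticoid started by day 3, yet can be unresponsive by day 6 while remaining viable. The evidence is thin, and no such window is established for human cells, so I need to compare start days myself.

I will split each donor's cells into two arms. One gets 1 µM steroid on days 1–9, and the other gets it on days 7–15. Each has its own age-matched vehicle wells, fresh medium and compound every three days, and 10 µM EdU for its final 72 hours. I will also count live cells at first dose and at the endpoint.

A response confined to the early arm would show that timing matters. If neither responds, I will check dose, glucose and EdU detection before answering no. Should imaging be postponed, I will lengthen both exposures equally and leave the start days alone.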